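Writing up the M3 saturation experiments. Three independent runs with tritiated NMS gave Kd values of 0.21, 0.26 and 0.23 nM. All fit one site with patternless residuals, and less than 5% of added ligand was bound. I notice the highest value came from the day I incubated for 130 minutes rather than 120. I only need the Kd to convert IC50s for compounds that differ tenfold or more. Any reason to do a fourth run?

No, three runs are enough. Use the mean Kd of 0.23 nM and report it with the SD of 0.03 nM and n = 3.

That spread is ordinary experimental variation, and the fits and low depletion give no cause for concern. The extra ten minutes is very unlikely to explain the highest value, since incomplete equilibration would make a longer incubation lower the apparent Kd.

Taking either extreme instead of the mean would move your Cheng-Prusoff Ki values by about 10% at most, and by the same factor for every compound tested at the same radioligand concentration. Use the NMS concentration actually counted in each competition assay for the conversion, and give the incubation as 120 to 130 minutes in the methods.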